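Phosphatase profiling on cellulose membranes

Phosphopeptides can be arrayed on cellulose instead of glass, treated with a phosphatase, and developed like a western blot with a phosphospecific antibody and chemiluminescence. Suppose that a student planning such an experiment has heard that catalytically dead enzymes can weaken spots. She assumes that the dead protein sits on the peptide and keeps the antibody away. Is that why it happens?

The cause is unknown, and the evidence for the effect is slight. The C267A mutant of the phosphatase XopH, though inactive in solution, may give more array hits than active enzyme, possibly as a one-off of staining. Neither protein hides the epitope, although another phosphatase could.

A membrane, like a slide, reports antibody binding, so a weak spot does not prove phosphate removal. The student should treat duplicate membranes with buffer, enzyme and equally concentrated catalytic mutant. She should calculate 1 − (treated signal / buffer signal) and apply one threshold, say 70%, even between buffer membranes.

Buffer hits or mismatched duplicates mean that staining and normalization need attention first. Recurring mutant hits let her test her idea by trying 6 M and then 3 M urea, for 20 minutes each, on treated and buffer membranes before staining. Recovery indicates masking, whereas continued loss calls for assaying the mutant preparation for product in solution.

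She should then test her candidates as soluble peptides by HPLC, and accept as substrates those that yield dephosphorylated product.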